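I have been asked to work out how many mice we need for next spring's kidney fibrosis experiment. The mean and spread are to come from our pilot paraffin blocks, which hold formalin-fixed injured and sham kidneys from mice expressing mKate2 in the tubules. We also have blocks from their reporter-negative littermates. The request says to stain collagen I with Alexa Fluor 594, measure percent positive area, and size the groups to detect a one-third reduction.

A quick calculation could size the experiment on tubules plus collagen. I cannot count on processing to destroy mKate2. It can still fluoresce after dewaxing, with no antibody or retrieval, and Texas Red filters collect it along with Alexa Fluor 594.

My measurement would be collagen area plus reporter area above threshold, minus their overlap. With tubules so abundant, that could be several times too large, and its variance would partly reflect reporter expression.

The evidence for survival is qualitative and comes from airway, so I will check kidney first. I will dewax and rehydrate reporter-positive and reporter-negative sections, matched for injury, mount them with DAPI alone, and image every planned channel at identical settings. Filled tubular cells seen only in carriers would indicate surviving mKate2.

I will move collagen to Alexa Fluor 647, excited near 640 nm, confirm that reporter-only tissue gives almost no thresholded area there, and check antibody specificity in the littermates. Only then will I take the mean and standard deviation across mice into the sample size calculation.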